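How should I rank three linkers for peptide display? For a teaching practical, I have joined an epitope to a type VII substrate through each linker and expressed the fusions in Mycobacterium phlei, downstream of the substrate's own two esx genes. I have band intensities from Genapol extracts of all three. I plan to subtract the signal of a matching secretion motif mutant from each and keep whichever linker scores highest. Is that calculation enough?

Your ranking depends on what you subtract. A motif mutant can vanish from the medium yet remain fully extractable, so your best linker could score near zero. Make each blank by removing the upstream esx pair, leaving the promoter, ribosome-binding site and fusion untouched. This can eliminate both signals, although support is limited and you should verify it for each fusion. Require a clear band in whole cells and none in the supernatant or Genapol extract. Then, at equal cell equivalents, rank the linkers by intact-construct extract signal minus deletion extract signal.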